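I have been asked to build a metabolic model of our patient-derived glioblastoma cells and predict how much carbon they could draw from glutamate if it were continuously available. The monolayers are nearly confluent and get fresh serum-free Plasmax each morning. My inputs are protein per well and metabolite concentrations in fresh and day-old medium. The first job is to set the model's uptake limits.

My prediction hinges on the glutamate limit, which these samples probably cannot provide. Such monolayers can clear the roughly 100 µM supplied within 3 hours, then spend 21 hours near zero. A daily average would encode our feeding schedule and could set the limit eightfold too low, or worse. Labs disagree on this, so I will request samples at 0, 0.5, 1, 2 and 3 hours, with cell-free controls. I will multiply the corrected early decline (µM/hour) by volume (mL) and divide by protein (mg). Until then, I have only a lower bound.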